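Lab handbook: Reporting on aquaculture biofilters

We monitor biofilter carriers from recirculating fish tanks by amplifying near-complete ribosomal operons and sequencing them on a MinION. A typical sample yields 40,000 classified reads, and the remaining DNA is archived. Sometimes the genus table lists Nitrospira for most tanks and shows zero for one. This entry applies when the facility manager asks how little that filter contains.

1. Retest the archived DNA by Nitrospira qPCR and total bacterial qPCR, using different primers from the sequencing assay. Long operon profiles can entirely miss a genus that forms a tenth of the community, even when neighboring tanks test positive.

2. Include a known positive and extraction blanks, because assay failure and contamination would both mislead you. Signal clearly above the blanks overturns the zero. Otherwise, report the validated qPCR detection limit as a fraction of total 16S copies.

3. Classify the raw reads and inspect unassigned sequences and related genera, since filtering or naming may explain the loss. This cannot reveal templates that never amplified.

4. Process a mock community, preferably containing biofilter strains. Reports of dropout are inconsistent, so our kit needs its own check. A pass covers only the strains included.

5. If retesting is impossible, report "not detected; abundance unknown" with the read count. Do not quote three divided by that count, even with a safety margin, because unmeasured recovery could be almost zero.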